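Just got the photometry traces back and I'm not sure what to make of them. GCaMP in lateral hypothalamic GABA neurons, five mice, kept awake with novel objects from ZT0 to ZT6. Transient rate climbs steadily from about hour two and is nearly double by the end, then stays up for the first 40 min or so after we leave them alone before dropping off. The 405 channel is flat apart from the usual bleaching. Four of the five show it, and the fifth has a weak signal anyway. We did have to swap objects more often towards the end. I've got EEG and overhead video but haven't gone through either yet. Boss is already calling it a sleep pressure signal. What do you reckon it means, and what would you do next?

My best bet is that you're seeing arousal and exploration. Many LH GABA neurons fire during active wake and object investigation, and you swapped objects more often as the rate climbed. Sleep pressure is possible, but it rose alongside the stimulation. So might hunger, since these cells also respond during food seeking and deprived mice can lose weight despite free chow. The flat 405 argues against motion artefact.

The EEG and video should separate these, so start with the last 40 minutes of elevated signal:

- If the mice are still up, grooming or eating, and the rate drops abruptly at sleep onset, it's probably following state.
- If transients cluster around swaps, exclude the minute or two after each and compare early and late bouts of matched behaviour. A rise that survives is interesting.
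- If the rate stays high in NREM and declines with delta power, your boss has a case. Score REM separately, since some of these cells are REM-active.

Also redetect transients with a fixed threshold after bleach correction, because a sliding z-score can shift the counts. Use mice as your n, and check fibre placement in the fifth.

Next, I'd record the same mice on an undisturbed day, then during deprivation with swaps on a fixed schedule, and with an hour of frequent swaps when rested. If rested mice reach the same rate, stimulation explains it. If it still climbs with time awake, confirm with gentle handling. Energy balance during deprivation varies between labs, so check intake and ZT6 weight on each day. If deprivation lowers weight, also record an undisturbed ZT0 to ZT6 fast.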